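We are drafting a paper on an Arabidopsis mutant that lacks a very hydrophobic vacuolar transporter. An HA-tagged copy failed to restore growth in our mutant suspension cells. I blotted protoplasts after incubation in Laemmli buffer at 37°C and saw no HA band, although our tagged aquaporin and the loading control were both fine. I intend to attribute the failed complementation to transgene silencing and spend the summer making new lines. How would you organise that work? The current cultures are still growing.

Begin by blotting the current line with a sample that has never been warmed. A very hydrophobic transporter can vanish from a blot after treatment at just 37°C. Sensitivity differs between proteins, so your aquaporin and loading control cannot vouch for it. If the protein is present but the tag impairs its function, new lines with the same construct could fail too.

Make fresh protoplast pellets from the tagged line and untagged cells. Leave the old lysate aside, as any aggregates may never redissolve. Wash the pellets and digest with DNase I before they meet SDS, or the unheated samples will be stringy. Add one volume of 2× Laemmli buffer at room temperature, for a final 2% SDS and 5% β-mercaptoethanol.

Split each lysate immediately. Leave one tube on the bench and put its partner at 37°C, both for roughly 45 minutes. If you can manage only one, keep the bench tube. Load equal amounts next to each other, include a long exposure, and use whichever treatment gives the clearest band absent from untagged cells.

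That band may be faint, and it may run 20–25% below the calculated mass without being degraded. If you see one at double the expected mass, heat an extra aliquot to 80–85°C. A dimer is likely if the upper band goes and the monomer stays.

I cannot promise a band. This rescue has very little evidence behind it, and aggregation is the probable mechanism rather than a proven one. Your paired lanes will show whether it applies here.

If the protein appears, drop the claim that it is not expressed and examine its abundance, location and tag position. If the room-temperature lane is also empty, try immunofluorescence, vary extraction or transfer, and check the construct and transcript before making new lines. For now, write "expression unconfirmed" in the draft.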